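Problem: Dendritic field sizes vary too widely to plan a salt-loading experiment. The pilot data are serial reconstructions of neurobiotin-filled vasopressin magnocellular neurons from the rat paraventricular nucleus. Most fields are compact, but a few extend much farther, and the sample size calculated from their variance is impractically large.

Most people first drop the outliers, but that leaves any misclassification uncorrected. These neurons can have several axon-like processes, which inflate dendritic fields when only one is recognized. Retrace everything leaving the soma and proximal dendrites, looking past myelinated tracts, where label may return. Judge whole courses: long, untapering fibers are axon-like, whereas beading alone settles nothing. Record independent axon-like processes, collaterals and ambiguous processes separately, then recalculate dendritic variance with and without the ambiguous group. Support for extra axons remains modest, so check every cell individually.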